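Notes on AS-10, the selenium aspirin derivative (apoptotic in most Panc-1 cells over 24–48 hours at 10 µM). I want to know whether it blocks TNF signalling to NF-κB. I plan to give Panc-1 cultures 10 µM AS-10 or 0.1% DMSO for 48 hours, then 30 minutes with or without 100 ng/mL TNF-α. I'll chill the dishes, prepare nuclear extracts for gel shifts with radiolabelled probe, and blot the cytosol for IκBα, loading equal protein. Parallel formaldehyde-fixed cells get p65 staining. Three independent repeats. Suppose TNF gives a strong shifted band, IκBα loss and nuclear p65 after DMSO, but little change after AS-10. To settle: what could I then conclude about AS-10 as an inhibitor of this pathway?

I could not conclude that AS-10 inhibits this pathway, only that cultures exposed for 48 hours no longer respond to TNF.

Could the cells simply be dying? At this dose and time most will be apoptotic, so that alone could explain the whole result. Apoptotic cells lose ATP and membrane integrity, and caspases cleave RIP1, IKKβ and p65. All three readouts need working signalling machinery, so they would fail together. Equal protein loading does not equalize living cells, and the DMSO cultures suffer no comparable death. Staining the cells still attached only samples damaged or selected survivors.

I will shorten the pretreatment to about 1, 3 and 6 hours, keeping the 30-minute TNF pulse, and check annexin V, a viability dye and PARP cleavage in parallel dishes. An Oct-1 gel shift will check extract quality. If IκBα degradation, p65 entry and DNA binding are blocked while viability still matches DMSO, that would support inhibition of TNF signalling at or upstream of IκBα degradation.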